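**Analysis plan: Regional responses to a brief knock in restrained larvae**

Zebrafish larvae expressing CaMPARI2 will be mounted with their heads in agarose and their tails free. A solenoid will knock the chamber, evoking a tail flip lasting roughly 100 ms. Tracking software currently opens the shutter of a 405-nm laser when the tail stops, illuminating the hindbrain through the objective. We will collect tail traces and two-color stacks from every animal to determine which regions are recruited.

The shutter is tied to the end of the tail flip, which probably places the light too early. Convertibility lags behind a brief burst, so pulses beginning around 500-750 ms after the stimulus generally yield stronger, steadier labeling than those at 250 ms. We will therefore trigger from the solenoid, provisionally opening the shutter at 750 ms for 250 ms.

This window derives from free-swimming fish, and support across laboratories is uneven. We will first assign about ten larvae to each of four onsets: 250, 500, 750 and 1,000 ms. The size and consistency of enrichment in prespecified auditory and reticulospinal regions will determine the final setting.

Each animal will receive about 100 knocks, 45 s apart. Controls will receive equal stimulation and light, with the shutter closing as each knock begins, and we will confirm comparable response rates.

After atlas registration, the outcome for each region and larva will be log2(R / median control R), where R is red divided by green. Poor labeling in the prespecified regions will prompt a review of timing before any increase in laser power.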